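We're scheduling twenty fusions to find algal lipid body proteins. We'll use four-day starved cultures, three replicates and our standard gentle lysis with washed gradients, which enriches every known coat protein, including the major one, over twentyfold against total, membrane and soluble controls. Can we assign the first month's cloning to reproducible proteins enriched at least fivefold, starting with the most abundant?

You're letting a ratio decide who gets tested, which loses real candidates whenever some of them can't achieve it. That happens in crude, harshly disrupted algal preparations. There, a genuine coat protein can be unenriched against every control, perhaps because contaminants dilute it while shed protein enters the comparison fractions. Abundance then has to qualify candidates by itself, whatever their induction or predicted anchors, and the marker's ratio can't set the cutoff or condemn the material.

That problem requires a preparation in which real coat proteins fail to separate from the background. In yours, all the known ones clear the proposed threshold comfortably, including the abundant one that would be at risk. Enrichment is therefore informative here. Keep the fivefold rule, book the first month as planned, and score each fusion against a neutral lipid stain as usual.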